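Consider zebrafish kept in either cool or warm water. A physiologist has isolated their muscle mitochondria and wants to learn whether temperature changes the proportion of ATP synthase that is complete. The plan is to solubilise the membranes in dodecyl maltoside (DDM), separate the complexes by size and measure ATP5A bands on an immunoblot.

Let H be the ATP5A in holoenzyme and S the ATP5A in all smaller species. The desired fraction is A = H/(H + S).

Blue-native PAGE charges proteins with Coomassie G-250, which can release F1 from Fo. If it splits a fraction d of the holoenzyme, signal dH joins the smaller species. Assuming equal detection, the total is unchanged, giving:

A(observed) = (H − dH)/(H + S) = (1 − d)A.

Evidence for this loss is only qualitative, so d has no established value. It may differ between cool and warm fish, so it need not cancel in their ratio. Agreement between detergents cannot show that d is zero when every run contains dye.

The solution is to eliminate the term by removing Coomassie from samples and buffers. Measure by high-resolution clear-native PAGE, using a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, near pH 7.0. Match DDM-to-protein ratios, run a 3–12% gel cold, and retain the front so that S is complete. Holoenzyme divided by total lane signal then estimates A semi-quantitatively. To check for splitting, run one extract both ways and look for dye-dependent F1.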